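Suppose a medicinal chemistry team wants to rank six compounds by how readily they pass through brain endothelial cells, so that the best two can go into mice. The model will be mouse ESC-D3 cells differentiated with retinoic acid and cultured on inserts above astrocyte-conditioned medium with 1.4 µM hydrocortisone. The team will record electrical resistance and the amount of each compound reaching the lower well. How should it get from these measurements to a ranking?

Apparent permeability is P = (dQ/dt)/(A × C₀), where dQ/dt is the rate of arrival below, A is membrane area and C₀ is the starting concentration. Compounds travel both through and between cells, so, neglecting the filter, P = P(through) + P(between). The ranking needs the first term, which means the second must be small.

Resistance tracks the route between cells and is calculated as TEER = (insert resistance − coated blank resistance) × A. In this model it is short of half its final value on day 3 and plateaus near 400 Ω·cm² around day 7. At the 48 hours customary for human iPSC models, the barrier is therefore incomplete. It follows that leakage could flatter poorly permeant compounds, though early and late transport assays have not been directly compared.

To keep that term small, supply 10 µM all-trans retinoic acid during endothelial differentiation and on inserts. Coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, for about double the resistance of laminin-511. Seed 1 × 10⁶ cells/cm² and feed daily. Rank the compounds by P on day 7 or 8, using inserts that have plateaued at 300 Ω·cm² or above.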